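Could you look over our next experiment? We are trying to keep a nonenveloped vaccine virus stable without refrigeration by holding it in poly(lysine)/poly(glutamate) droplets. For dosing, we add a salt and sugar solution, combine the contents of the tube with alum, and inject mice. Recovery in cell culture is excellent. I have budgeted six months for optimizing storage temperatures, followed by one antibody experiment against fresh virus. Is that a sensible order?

The words that catch my attention are "the contents of the tube." Both polypeptides go into the syringe, so expect less IgG than fresh virus gives, even from unheated, fully infectious samples. Although polycations can act as adjuvants, treat these as likely interference. They may hide epitopes or compete for alum, and cell culture would not necessarily reveal either.

Move an unheated immunization pilot ahead of the storage work. Otherwise, you could spend six months on stability and then blame heat for a deficit present from the first day.

1. Prepare five groups: free virus in buffer, free virus in release solution, free virus in release solution with polypeptides, recovered virus, and polypeptides alone. Keep alum constant and match antigen across the first four. Comparing these in order separates vehicle, polymer, and encapsulation effects.
2. Before dosing, examine the recovered material under a microscope at injection strength. Droplets can survive despite full titer, so assay both droplets and surrounding liquid for antigen.
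3. Test antibody binding in solution with equal capsid concentrations of free and recovered virus. A drop points toward masking.
4. Spin down each alum formulation. The bound fraction is 1 − (supernatant antigen / total antigen), and a decrease with polymers points toward competition. Spin a tube without alum to account for sedimenting droplets.
5. Immunize, adding matching groups without alum if you can. A gap that remains there is hard to blame solely on alum.
6. Measure IgG across serum dilutions against native virus. Report the geometric mean titer ratio, recovered over free, and require its lower confidence limit to clear a preset margin.

If it falls short, try removing the polymers before adding alum, or using shorter or charge-patterned chains. These fixes are untested and need their own antibody readout. Support for my prediction is also limited and the mechanism is unproven, so let your pilot supply the effect size.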